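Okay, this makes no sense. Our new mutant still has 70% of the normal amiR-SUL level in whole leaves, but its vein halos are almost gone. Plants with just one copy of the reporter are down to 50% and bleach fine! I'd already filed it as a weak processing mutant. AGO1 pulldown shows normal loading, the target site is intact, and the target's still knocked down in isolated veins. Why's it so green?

Your best bet is a movement defect. The single-copy plants bleach with less amiRNA, so weak processing doesn't explain it, and normal loading and knockdown in veins show that it works where it's made. The halo needs it to reach the mesophyll, which a whole-leaf measurement can't tell you.

The likeliest cause is restricted passage through plasmodesmata, either out of the companion cells or further on. Next is a defect in making amiRNA available for export, since AGO1 loading in source cells competes with movement. Third, it may arrive but fail to silence in mesophyll, which a bulk pulldown could miss.

I'd first measure mature amiR-SUL by stem-loop qPCR in separated veins and mesophyll, comparing the mutant with both one-copy and two-copy plants at the same leaf stage. Check purity with SUC2, and measure SUL protein too if you can. A lower mesophyll-to-vein ratio supports failed movement, whereas a normal ratio points to a poor response.

Then cross in pSUC2-driven free GFP and stain for callose. Reduced GFP spread suggests a general plasmodesmal defect, while normal spread suggests something specific to small RNAs. The decisive control is expressing amiR-SUL directly in mutant mesophyll: if that bleaches, the cells can respond and delivery is the problem. Meanwhile, I'd refile it as a candidate movement mutant.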